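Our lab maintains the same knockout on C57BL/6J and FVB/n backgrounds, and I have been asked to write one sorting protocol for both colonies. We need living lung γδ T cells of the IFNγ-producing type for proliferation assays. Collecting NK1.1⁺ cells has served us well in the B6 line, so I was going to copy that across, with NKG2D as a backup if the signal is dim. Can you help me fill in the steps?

Base the shared protocol on CD27, because copying the NK1.1 gate would select different subsets from your two colonies. In B6, NK1.1 tracks CD27⁺ IFNγ-biased cells. In FVB/n lung, it tracks CD27⁻ IL-17-biased cells, particularly the plentiful Vγ6⁺ population. Drop the backup too, as NKG2D is higher on CD27⁻ cells on either background.

1. Combine lungs within each strain and genotype. Budget for about 5,000 sorted γδ T cells per lung, fewer than half of them CD27⁺.
2. Select viable singlet lymphocytes expressing CD45, CD3 and TCRδ.
3. Use a control lacking only the CD27 antibody to position the cutoff.
4. Sort CD27⁺ cells whether or not they express NK1.1, and retain the negatives for comparison.
5. Reanalyse a sample for CD3-bright, PD-1-high cells, which point to Vγ6⁺ carryover.

The strain difference rests on little data, and your knockout might affect these markers, so trial the protocol in each line. Display NK1.1 against CD27, and stain both fractions for IFNγ and IL-17A after three hours in PMA, ionomycin and brefeldin A. Expect enrichment, with some IFNγ producers possibly left among the negatives.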